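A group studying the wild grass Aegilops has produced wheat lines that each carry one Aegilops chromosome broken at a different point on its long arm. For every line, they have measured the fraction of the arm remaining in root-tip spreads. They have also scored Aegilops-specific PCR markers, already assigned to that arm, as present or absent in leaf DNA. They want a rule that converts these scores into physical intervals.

The usual rule calls a marker proximal whenever it amplifies, which assumes that the missing segment survives nowhere else in the genome. Microscopic arm measurements do not establish that.

Let a marker lie at position x, and let a line break at b. A band appears if x < b, or if the sequence is retained elsewhere. Thus absence, in a working assay on a simple terminal deletion, implies x > b, while presence has two explanations.

Now take two lines with b₁ < b₂. Absence from the second gives x > b₂ > b₁, so the first must also lack the marker unless something is rearranged. Losses must therefore nest, which provides a test.

Score every marker, including several dispersed distal controls, on several independent lines and sort by b. Exclude any line that reproducibly violates nesting for several markers. Among the remainder, bracket x between the largest b without a band and the smallest b with one, then compare with synteny.

In wheat itself, 1AL6 (0.56) retains some markers absent from 1AL3 (0.61), so bins there should rest on 1AL3 and 1AL1.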